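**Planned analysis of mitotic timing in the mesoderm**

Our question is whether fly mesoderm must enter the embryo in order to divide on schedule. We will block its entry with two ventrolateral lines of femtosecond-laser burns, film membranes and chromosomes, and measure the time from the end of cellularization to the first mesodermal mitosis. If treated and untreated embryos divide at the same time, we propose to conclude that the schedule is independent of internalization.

That conclusion requires the mesoderm to remain outside until it divides. In fly gastrulae, anchors made 2–5 μm beneath the tissue surface resist initially and then detach, allowing late invagination. Anchors at the boundary between epithelium and vitelline membrane can hold for the whole of invagination. The basis is experience at the microscope, with no matched comparison, and we will follow it because unnoticed release would make treated embryos resemble controls.

1. We will mount embryos before the furrow appears and fill the objective's back aperture.
2. We will focus apically, as near the vitelline membrane as possible, and restore that focus as each anterior–posterior line follows the curve of the egg. This step gets the most care.
3. Each spot will receive 40 ms at 200 mW, measured at the back aperture, on our 1,030 nm, 50 MHz system with a 25×/1.1 NA water objective. A 150 μm line should take 12–20 s and fluoresce brightly.
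4. We will image every 15–20 s until mitosis. Holding beyond the normal invagination period is untested, so surveillance must cover that later interval too.
5. Before scoring divisions, we will examine kymographs of both lines and log the first frame in which an anchor detaches or ectoderm tears away from it.
6. We will classify each treated embryo as held until mitosis, detached or torn, and note the position of its mesoderm at division.

The primary comparison will be between untreated embryos and those whose two lines held, with mesoderm still outside, until mitosis. We will report detached and torn embryos as separate groups, each with its failure times and division times.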